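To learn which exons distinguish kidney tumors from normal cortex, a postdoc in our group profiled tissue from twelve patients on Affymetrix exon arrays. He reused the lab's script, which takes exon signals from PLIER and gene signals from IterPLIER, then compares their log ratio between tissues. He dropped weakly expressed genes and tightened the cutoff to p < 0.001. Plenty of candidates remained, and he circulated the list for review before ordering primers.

An exon's signal moves with its gene's expression, so subtracting the gene isolates splicing only when the two measurements register that movement equally. His do not, because IterPLIER generally stretches fold changes relative to PLIER.

Suppose a gene rises by 2 log2 units according to IterPLIER, while an ordinary constitutive exon rises by 1.5 according to PLIER. The splicing index, ΔE − ΔG, is −0.5, and the exon appears skipped. In a falling gene the same error suggests inclusion. Because the error is systematic, it survives both of his precautions.

The primers should wait until he has summarized exons and genes alike with RMA, meaning RMA background correction, quantile normalization and median polish of perfect-match probes. He should keep detected exons in genes expressed in both tissues, subtract the log2 gene value in each sample, and run a paired test.

I would then want to see an index essentially uncorrelated with ΔG. Within rising genes and within falling genes, skipping and inclusion should split somewhere around 30:70 to 70:30. RT-PCR must still decide which individual candidates are real.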